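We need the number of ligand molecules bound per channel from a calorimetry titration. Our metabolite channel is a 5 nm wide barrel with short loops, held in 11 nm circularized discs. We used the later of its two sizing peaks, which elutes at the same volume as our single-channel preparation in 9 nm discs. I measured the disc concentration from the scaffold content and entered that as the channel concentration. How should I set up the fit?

Measure the channel concentration first, because your binding stoichiometry could come out twofold too high. Inside a closed 11 nm belt, a second barrel replaces roughly 65 lipids. That compact two-channel disc can elute late, right beside single-channel discs made with a smaller scaffold, so the matching volumes do not establish occupancy.

Run the titrated pool on a gel with channel and scaffold standards, and calculate n = 2 × (moles of channel/moles of scaffold). Confirm by cryo-EM, as the reversal's generality is uncertain. Then fit using n times your disc concentration.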